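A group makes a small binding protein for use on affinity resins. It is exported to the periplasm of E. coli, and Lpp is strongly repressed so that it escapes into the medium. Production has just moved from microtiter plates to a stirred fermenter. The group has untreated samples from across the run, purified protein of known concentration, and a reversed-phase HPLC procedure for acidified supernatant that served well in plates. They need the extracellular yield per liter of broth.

**1. Most people would acidify, clarify and inject as before, checking recovery with a spike. Why is that insufficient?**

It can miss nearly all the product. Strongly depleted cells shed outer membrane vesicles, which probably enclose product and resist acid extraction. A spike is free protein, so it gives a clear peak without testing release from vesicles. Plate results do not transfer either, possibly because extra magnesium and calcium in fermenter medium stabilize vesicles.

**2. How should the yield be measured?**

Pellet the cells from each time point and keep the whole supernatant, without acid precipitation, filtration or ultracentrifugation. Heat it in SDS sample buffer, which dissolves membranes. Run several dilutions on a 10–20% Tricine gel, with a dilution series of purified protein on every gel and a pre-induction sample to reveal comigrating host proteins. Stain with Coomassie and measure only the intact band, within the standards' linear range.

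Micrograms in the band divided by microliters of original supernatant loaded gives g/L. Multiply by the broth's liquid volume fraction for yield per liter of broth. This includes enclosed product, so purification may recover less.

**3. When can the group trust HPLC?**

They can trust it once it matches the gel within replicate error on the same early, middle and late fermenter samples. If a clear band accompanies little HPLC signal, they should report the gel value, despite its lower precision, confirming any doubtful band by immunoblot or mass spectrometry. More supernatant OmpA than in an unrepressed control, with little extracellular DNA, suggests vesicles, which electron microscopy can confirm.

Any change of medium, scale, repression strength or extraction, including adding urea, requires a fresh comparison. The evidence comes from one fusion peptide in one host, and enclosure is inferred, so this comparison also tests whether their protein is affected.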